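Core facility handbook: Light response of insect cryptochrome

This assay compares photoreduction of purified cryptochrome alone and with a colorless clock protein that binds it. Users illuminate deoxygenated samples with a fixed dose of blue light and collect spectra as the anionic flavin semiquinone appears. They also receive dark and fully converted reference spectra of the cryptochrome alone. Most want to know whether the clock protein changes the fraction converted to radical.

Base the comparison on electron paramagnetic resonance (EPR). A bound protein can depress semiquinone absorbance even as more radical accumulates, making the supplied references undercount it. That behavior rests on one electron transfer flavoprotein pair, so it needs testing in cryptochrome.

1. Generate semiquinone without oxygen, switch off the light, and add clock protein at the assay concentration. Starting with existing radical separates optical changes from changes in production.

2. Compare the result with the sum of the individual spectra, allowing for dilution. An immediate deficit suggests a binding effect, but check by EPR because reoxidation also removes absorbance.

3. Freeze equally illuminated samples with and without clock protein after the same delay. Include dark controls to reveal background spins.

4. Record samples and known spin standards under identical, nonsaturating conditions, so that double integrals scale with concentration. Divide radical concentration by cryptochrome concentration and report both fractions.

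5. Repeat the spectral comparison for the other redox states present. Agreement throughout justifies ordinary fitting in later runs.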